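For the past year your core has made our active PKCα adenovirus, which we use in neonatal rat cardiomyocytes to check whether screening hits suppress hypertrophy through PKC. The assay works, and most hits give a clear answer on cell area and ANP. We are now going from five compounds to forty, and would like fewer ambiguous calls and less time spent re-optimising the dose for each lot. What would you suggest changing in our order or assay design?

Order one large, purified lot for all forty compounds plus repeats, so that you optimise only once.

1. Request 50% extra, in single-use aliquots stored at −80°C, with an infectious titre and matched control virus.
2. Choose the lowest MOI giving about 80% of maximal hypertrophy, since excess kinase can mask inhibition. Reserve aliquots for calibrating future lots.
3. Test three concentrations in three myocyte preparations, with DMSO, control virus and a reference PKC inhibitor on every plate. Normalise to those controls.
4. Automate area and ANP scoring, and count myocytes so that toxicity doesn't pass for suppression.

For ambiguous hits, run phenylephrine alongside and blot for PKC substrate phosphorylation. Blocking only phenylephrine suggests an upstream or parallel target, while blocking virus-driven hypertrophy with phosphorylation intact suggests a downstream one.

If PKCα rescues only one readout, the other may need an isoform that remains inhibited. Before calling it PKC-independent, test a pan-PKC inhibitor and separate PKCα, δ and ε knockdowns under phenylephrine.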